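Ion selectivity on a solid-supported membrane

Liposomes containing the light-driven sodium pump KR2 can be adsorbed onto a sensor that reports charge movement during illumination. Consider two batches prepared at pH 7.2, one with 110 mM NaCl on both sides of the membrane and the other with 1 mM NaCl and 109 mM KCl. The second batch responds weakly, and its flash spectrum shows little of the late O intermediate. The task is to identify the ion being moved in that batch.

Prepare a third batch with 1 mM NaCl and 109 mM N-methyl-D-glucamine chloride, matching pH, ionic strength and protein loading. This bulky cation is not transported, whereas KR2 pumps potassium weakly, so KCl cannot serve as a blank. Subtract the third batch's response from the second's and provisionally assign the excess to potassium. Do not infer proton pumping from scarce O, because its amplitude can change while transport stays the same. Findings differ between laboratories, so check that the excess grows when you raise potassium at fixed sodium.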